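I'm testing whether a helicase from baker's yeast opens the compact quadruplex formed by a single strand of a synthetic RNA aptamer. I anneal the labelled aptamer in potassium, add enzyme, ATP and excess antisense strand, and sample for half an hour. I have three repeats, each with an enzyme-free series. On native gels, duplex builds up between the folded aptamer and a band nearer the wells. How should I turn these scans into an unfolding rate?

Take the rate from the disappearance of the compact aptamer. The band nearer the wells could be a quadruplex built from several strands, and opening it produces the same duplex. A convincing product curve is therefore possible even if the compact fold never opens.

Start by running folded aptamer alone, preformed duplex and a lithium-annealed sample. Expect an intermolecular band to need no protein and to diminish in lithium.

For each lane, including time zero, add up all RNA bands and convert each to a fraction of that sum. Plot them together to see whose loss matches the gain in duplex. With m as the compact fraction, the proportion unfolded is 1 − m(t)/m(0).

If m drops consistently beyond the enzyme-free series, fit it to c + A·exp(−kt). Fit the upper band separately if it declines, and give each apparent rate with its starting abundance.

If only the upper band drops, report no detectable intramolecular unfolding and try a two-tetrad RNA as a positive control. Such selectivity has little evidence behind it across helicases, so your enzyme may well open both forms.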